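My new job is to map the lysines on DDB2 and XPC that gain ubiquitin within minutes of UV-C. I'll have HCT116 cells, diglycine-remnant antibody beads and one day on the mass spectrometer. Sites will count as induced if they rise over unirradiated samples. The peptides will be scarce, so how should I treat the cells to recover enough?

My reflex is to shut down degradation first and let material pile up. That suits proteins that are tagged all the time. But I'm after a sudden wave of new tagging, and a backlog of old conjugates could hold on to the very tags it requires.

I could end up with a long, impressive list of routine turnover sites, while the UV-induced ones drop below detection. I'd then wrongly cross off the lysines I was asked to find.

Would sparing the proteasome and inhibiting p97 help? I can't count on it. An hour of 10 µM NMS-873, like 50 µM MG132, can strongly suppress UV-induced DDB2 ubiquitylation, and NMS-873 can impair XPC's too. Free ubiquitin probably runs low. Seeing more DDB2 at damage wouldn't reassure me, as that can accompany less modification.

The evidence from different groups conflicts, so I'll check by blot before using instrument time. First comes a drug-free time course around 15 minutes after 30 J/m², with denaturing lysis and nuclease. At the peak I'll compare vehicle with inhibitor given before or just after UV, including unirradiated controls and correcting for target recovery. Late dosing is only a reasoned guess. The large preparation stays drug-free unless that pilot shows a real gain.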